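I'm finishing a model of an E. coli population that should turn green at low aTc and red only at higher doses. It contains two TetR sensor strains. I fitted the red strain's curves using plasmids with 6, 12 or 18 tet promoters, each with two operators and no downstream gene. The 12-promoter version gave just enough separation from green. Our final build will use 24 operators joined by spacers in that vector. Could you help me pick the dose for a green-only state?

Recalibrate the red strain with the final architecture before choosing a dose, and plan on fewer than 24 operators. Your fits describe sites inside promoters. Bare, spaced sites sequester TetR more strongly, even compared with promoters that have no gene to transcribe. Red should therefore appear at lower aTc, with higher background and less fold induction, and your narrow green-only window could close.

First, make arrays of 6, 12, 18 and 24 bare operators in the same vector. Titrate them with the 12-promoter version, the empty backbone and the green strain, including zero aTc and doses below your present range.

Next, fit leak, amplitude, midpoint and steepness separately for each construct, and put those values into the model. Avoid borrowing a potency multiplier. None is established, and support for the ranking comes from a narrow set of conditions.

Finally, take the shortest array that gives suitable separation. Choose a dose at which green is clearly on while red stays below your cutoff, and confirm it in the mixed culture.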